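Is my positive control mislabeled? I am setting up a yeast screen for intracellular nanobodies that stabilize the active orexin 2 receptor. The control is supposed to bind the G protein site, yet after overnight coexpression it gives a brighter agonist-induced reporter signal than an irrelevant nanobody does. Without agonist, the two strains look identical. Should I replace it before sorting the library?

Keep it, and verify it by sequencing and retransformation. Such binders can boost agonist output twofold to more than tenfold with baseline unchanged, apparently by chaperoning enough receptor to the surface to outweigh competition with G protein. Other pairs inhibit, so follow your measured control when gating. If the gain repeats, collect bright cells with agonist, then counter-sort for baseline cells without it. A dim gate would lose binders resembling your control. The mechanism rests on limited, correlative evidence, so check whether surface receptor rises too.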